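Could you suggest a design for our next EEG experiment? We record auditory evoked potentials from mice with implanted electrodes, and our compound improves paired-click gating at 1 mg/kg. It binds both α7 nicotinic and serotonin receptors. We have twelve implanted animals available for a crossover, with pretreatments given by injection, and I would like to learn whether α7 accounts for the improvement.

Most people would inject methyllycaconitine, but even 10 mg/kg may leave over four fifths of brain α7 receptors free, so unchanged gating would settle nothing. That estimate is tentative and labs disagree, so measure occupancy yourself. In separate mice, matching your route and recording time, assay forebrain α7 radioligand binding and calculate 100 × (1 − treated/vehicle specific binding). Pick a blocker approaching saturation, starting with NS-6740 at 10 mg/kg subcutaneously. Cross it with your lowest reliable compound dose, including blocker-only sessions. Surviving improvement argues against α7 only with blockade confirmed.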